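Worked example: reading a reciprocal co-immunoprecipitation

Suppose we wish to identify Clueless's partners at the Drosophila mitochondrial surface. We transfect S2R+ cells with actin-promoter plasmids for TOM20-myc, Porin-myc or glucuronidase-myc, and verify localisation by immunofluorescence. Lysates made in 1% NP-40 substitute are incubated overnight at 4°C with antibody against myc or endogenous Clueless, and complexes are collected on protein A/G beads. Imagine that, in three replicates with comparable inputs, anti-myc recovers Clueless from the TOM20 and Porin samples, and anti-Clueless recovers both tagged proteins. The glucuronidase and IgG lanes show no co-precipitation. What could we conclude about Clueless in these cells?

Let's follow a Clueless molecule. In the living cell, it meets mitochondria carrying extra TOM20 or Porin. Could that abundance force an association? It could increase the amount bound, but Clueless itself is endogenous, the baits are correctly localised, and overexpressed glucuronidase recovers nothing. Gross mistargeting or general stickiness is therefore unlikely. Abundance limits how far we extrapolate to untransfected cells, but it doesn't undo an association in these ones.

At lysis, our molecule is diluted into detergent and spends a night in the cold. Might it acquire a new partner then? Some exchange is possible, but to mislead us, essentially all the binding would have to arise after lysis. Cytoplasmic Clueless already had access to the outer membrane, so lysis brings together no previously separated compartments, and dilution tends to break weak complexes. The detergent should also dissolve the membrane well enough to release mere neighbours.

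We can reasonably conclude that Clueless associates with tagged TOM20 and Porin in complexes recoverable from these cells, supported by both directions of precipitation and the clean controls. This fits a role at the mitochondrial surface. It doesn't establish direct contact, a single complex containing all three, or how much Clueless is bound at normal expression levels.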